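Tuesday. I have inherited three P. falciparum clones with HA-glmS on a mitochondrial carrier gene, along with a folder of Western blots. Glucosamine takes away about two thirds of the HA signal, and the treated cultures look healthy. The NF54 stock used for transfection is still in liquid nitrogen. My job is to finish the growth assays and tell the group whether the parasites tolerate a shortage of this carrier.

Ordinarily I would compare each clone with and without glucosamine, but that treats the untreated clone as normal, and the insertion itself may have moved expression. If it tripled it, losing two thirds would just bring the carrier back to normal. I cannot predict a shift at this locus, and HA cannot show me NF54's level.

So I need to thaw NF54. I will run it and the clones with and without sugar, in three biological replicates, harvesting by stage and following growth for three cycles.

Do we have an antibody to the carrier itself? Otherwise I will ask about targeted mass spectrometry. Efficiency-corrected coding-region RT-qPCR is my fallback, though only a proxy.

From normalised values I want B (untreated clone over untreated NF54), r (treated over untreated clone) and W = B × r, all with error bars. NF54 should ignore glucosamine, and HA should reproduce r.

W tells me whether there was any shortage. If it is near one, I need stronger depletion. If B is high and treatment improves growth, I am probably relieving an excess.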